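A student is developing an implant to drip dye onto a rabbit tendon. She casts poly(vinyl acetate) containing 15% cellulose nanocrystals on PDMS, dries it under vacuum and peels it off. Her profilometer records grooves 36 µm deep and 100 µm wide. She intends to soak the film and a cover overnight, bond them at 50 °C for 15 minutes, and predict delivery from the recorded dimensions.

**Question 1. What height will the fluid actually encounter?**

It will probably be 9–18 µm, since cast-only channels retain about 25–50% of their depth after soaking and bonding. Resistance scales roughly as 1/[wh³(1 − 0.63h/w)], for width w and height h, so halving the height multiplies it about sevenfold. She should measure h in bonded cross-sections and treat the prediction as approximate.

**Question 2. Which change best preserves the shape?**

She should heat-press the dried film while it is still on the mold, between PTFE sheets at 90 °C for one hour, and cool it before demolding. The cover gets the same treatment on its flat slab. The right pressure is unsettled, so she should seek the lowest at which samples withstand bonding.

**Question 3. Is the device then ready to implant?**

No. Water softens even pressed film enough for adhesion to close a 100 µm channel in the body. She should redesign at about 50 µm and verify sustained flow herself, because that guideline has little long-term evidence and varies with depth, cover thickness and wet stiffness.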